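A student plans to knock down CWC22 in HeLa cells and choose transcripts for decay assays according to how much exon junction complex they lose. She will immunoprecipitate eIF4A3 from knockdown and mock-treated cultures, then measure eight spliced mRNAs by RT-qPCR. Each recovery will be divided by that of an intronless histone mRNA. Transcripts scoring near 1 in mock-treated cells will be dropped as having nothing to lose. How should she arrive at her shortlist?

**1. How could her scoring discard good candidates?**

It assumes that the histone mRNA is unbound. In human cells, eIF4A3 crosslinks to intronless RNAs as a class, histone messages included, above control levels, though less than to spliced RNAs. A reference enriched k-fold shrinks every score about k-fold, so a weakly bound target can land near 1. Findings vary between labs, and some intronless transcripts look negative, so she needs to measure how hers behaves.

**2. What should she measure and calculate?**

She should prepare three biological replicates per condition and split each lysate between eIF4A3 antibody and a matched irrelevant antibody. One workable setup uses 4 μg of antibody and 300 μL of lysate per IP, with 30 μL saved as input. She should assay her targets and two or three intronless candidates in all three fractions. With PCR efficiency near 100%:

Percent input = 100 × f × 2^(Cq_input − Cq_IP)

Here f is input volume divided by IP lysate volume, or 0.1. Enrichment is specific percent input divided by control percent input. She should report both recoveries and compare this enrichment with the scores obtained against each candidate. When a control is too low to quantify, she should substitute the quantification limit and report enrichment as a lower bound.

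**3. If the histone mRNA exceeds its control, does eIF4A3 really reside on it?**

Sparse occupancy is the best guess, ahead of fleeting contact or unrecognized splicing. She should deplete eIF4A3 itself and see whether recovery falls, because an irrelevant antibody cannot expose cross-reactivity of the specific one.

She should keep the histone baseline only if it matches the control IP in both conditions. Otherwise, she should start with each target's own control recovery as background, treat the intronless RNAs as a weakly bound comparison group, and shortlist targets whose enrichment drops reproducibly after CWC22 knockdown.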